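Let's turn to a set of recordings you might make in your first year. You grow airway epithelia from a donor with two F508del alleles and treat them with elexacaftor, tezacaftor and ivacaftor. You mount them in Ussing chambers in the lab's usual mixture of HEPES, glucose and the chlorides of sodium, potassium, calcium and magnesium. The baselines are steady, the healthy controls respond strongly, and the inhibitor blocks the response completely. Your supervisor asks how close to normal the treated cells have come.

You will want to divide treated by healthy, but that probably understates the rescue, because your bath lacks phosphate. Corrected F508del current drops without it, and wild-type current does not detectably change. Only your numerator has shrunk. None of your quality checks can reveal that, and phosphate in the growth medium won't protect you.

So first, and above all, put phosphate on both sides. Use 1.24 millimolar K₂HPO₄ and 2.4 millimolar KH₂PO₄. Together they bring 4.9 millimolar potassium, so cut the KCl by that much. Keep your calcium stock separate, mix, bring the pH to 7.4 at 37 degrees, and watch for cloudiness.

Second, leave sodium in the apical bath, or you lose the benefit. Build gradients with sodium gluconate, and silence sodium channels with amiloride. We suspect that sodium-coupled phosphate uptake helps the mutant channel open, although that is unproven.

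Third, run corrected, vehicle and healthy inserts in the same solutions. Measure the current that CFTRinh-172 removes, since triple-treated cells pass plenty before forskolin arrives. Divide corrected by healthy, multiply by one hundred, and show vehicle too.

Fourth, test the effect yourself, because the evidence is thin. Compare sister inserts with and without phosphate at equal potassium, chloride and pH. The ratio of with to without should exceed one for corrected cells and sit near one for healthy cells. For a faster look, add pH-matched phosphate apically to the old saline. Watch for a rise within a couple of minutes, allow about ten, and confirm with the inhibitor, since phosphate transport can carry its own current.

Finally, label your old values as phosphate-free and remeasure them. Don't scale them up, because the loss may vary with protocol. And remember that this recipe exceeds plasma phosphate. We know neither the ideal concentration nor what the effect means for patients.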